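A hasty reader of a pika survey would take every recorded call as proof of an occupied plot. But calls from beyond the boundary are sometimes placed within it, and old droppings are sometimes judged fresh. Over repeated visits, these slips make empty plots appear inhabited.

Crystallographers searching for bound fragments flag density that differs from the average of many crystals. If an enzyme lacks its cofactor, loose loops may vary between crystals and swamp the real hits, even at excellent resolution. Crystals soaked in solvent alone can expose this.

Both methods accept every signal as an event, so plentiful ordinary material inflates the count.

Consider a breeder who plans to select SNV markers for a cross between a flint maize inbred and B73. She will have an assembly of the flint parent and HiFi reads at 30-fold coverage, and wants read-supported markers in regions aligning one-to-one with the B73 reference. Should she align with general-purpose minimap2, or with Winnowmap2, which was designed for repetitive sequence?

Her regions resemble survey plots, since their boundaries don't control where signals come from. Reads from flint sequence absent in B73 can align to repeats inside them, and high mapping quality protects her no better than high resolution protects the crystallographer. She risks ordering assays for SNVs that don't exist. Working with a diploid is little comfort, as these reads can cost more accuracy than polyploidy.

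She should start with minimap2. The two aligners perform alike in humans, but Winnowmap2 tends to give lower F1 in divergent plants. The reason is unproven and the evidence narrow, so she should score both against assembly-derived variants. Her control is to simulate flint reads at 10-fold and 30-fold coverage, then call variants before and after keeping only reads with over half their bases from one-to-one regions. False clusters that vanish point to mismapping, and those sites are best left off her marker list.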